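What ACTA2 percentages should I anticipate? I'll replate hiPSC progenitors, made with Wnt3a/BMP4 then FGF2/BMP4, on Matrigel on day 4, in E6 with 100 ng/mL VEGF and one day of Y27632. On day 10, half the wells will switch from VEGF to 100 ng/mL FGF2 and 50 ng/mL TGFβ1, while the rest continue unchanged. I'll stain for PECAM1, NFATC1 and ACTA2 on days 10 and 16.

Y27632 might be expected to blunt the response, but yours comes out five days before induction. More relevant is that cells which look right early must remain so, and a marker cannot guarantee further steps. Bacterial spores, for example, can retain a plasmid's resistance gene without displaying its fluorescent tag.

In valve cultures, good staining can precede spontaneous mesenchymal drift when specification includes BMP4 and TGFβ1, the probable culprits. Your BMP4 ends at the progenitor stage, and full-dose VEGF alone both specifies these progenitors and keeps controls largely stable.

Proceed as written, expecting roughly 15% ACTA2-positive cells in controls and about half after induction. The evidence is narrow and other labs' results are mixed, so read your own line's baseline from the stains already planned.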